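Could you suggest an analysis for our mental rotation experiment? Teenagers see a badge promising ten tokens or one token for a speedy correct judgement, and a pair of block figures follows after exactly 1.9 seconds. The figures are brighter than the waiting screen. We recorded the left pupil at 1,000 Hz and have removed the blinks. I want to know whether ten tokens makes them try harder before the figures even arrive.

Compare how quickly their pupils are opening. For every teenager, average each token condition and fit a straight line to size over time, beginning 700 ms before the figures. You would normally continue to 300 ms after onset, but your bright figures call for stopping at 200 ms to avoid the light reflex. Then test whether the ten-token lines are steeper.

Size measured against a pre-badge baseline may reveal nothing, because people apparently prepare at the last instant and the pupil has yet to catch up. The endpoints aren't firmly established, so confirm that slightly different ones point the same way.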